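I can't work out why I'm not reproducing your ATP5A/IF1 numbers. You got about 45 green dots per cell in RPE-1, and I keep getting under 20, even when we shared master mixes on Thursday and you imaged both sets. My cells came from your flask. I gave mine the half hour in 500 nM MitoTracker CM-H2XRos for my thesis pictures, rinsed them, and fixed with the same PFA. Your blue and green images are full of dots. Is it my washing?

I doubt it's your washing. My bet is the MitoTracker, because half an hour in 500 nM CM-H2XRos can lower green PLA counts, and it's the one known difference when we shared cells, PFA, mixes and imaging. It's oxidised to a red dye that accumulates in mitochondria and binds protein thiols, so rinsing and fixing won't remove it. Count on dye-free coverslips and take your thesis pictures from a stained set run in parallel.

The mechanism is uncertain, but there are three ways it could cost you dots:

1. It could be dimming or obscuring them. Concentrated red dye right beside a green fluorophore can quench it, and any bleed-through raises the background, so real dots miss the counting threshold. Less dye and sequential acquisition may help, but check that they restore the count.
2. It could be changing the mitochondria before fixation. Heavy loading can disturb respiration and membrane potential, and IF1 binding depends on mitochondrial state. Serum-free loading or cold rinses could add to that, so use warm medium and keep the cells dark.
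3. It could be hindering antibody binding by modifying nearby proteins. That would probably also weaken ordinary ATP5A or IF1 staining.

Start with Thursday's raw green images at identical display settings. Lots of faint dots or a mitochondrial haze in yours would suggest a detection problem, although missing dots wouldn't rule one out.

Then run four coverslips yourself, with no treatment, a mock DMSO loading, 50 to 100 nM dye and 500 nM dye, and have me process an untreated one alongside. Image them all identically. If your untreated and mock samples reach about 45 and the 500 nM stays low, it's the dye. If the mock drops too, it's the loading conditions. Only if your untreated one trails mine should we compare permeabilisation, washing and drying.

Your stained coverslips are still fine for showing location. Use single planes, since projections can create false overlap. Don't scale up their counts, because dye uptake depends on membrane potential and the loss may differ between conditions. If you want count and location from one image, try a directly labelled far-red TOM20 antibody after the PLA, first checking its counts against unstained coverslips in each condition.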